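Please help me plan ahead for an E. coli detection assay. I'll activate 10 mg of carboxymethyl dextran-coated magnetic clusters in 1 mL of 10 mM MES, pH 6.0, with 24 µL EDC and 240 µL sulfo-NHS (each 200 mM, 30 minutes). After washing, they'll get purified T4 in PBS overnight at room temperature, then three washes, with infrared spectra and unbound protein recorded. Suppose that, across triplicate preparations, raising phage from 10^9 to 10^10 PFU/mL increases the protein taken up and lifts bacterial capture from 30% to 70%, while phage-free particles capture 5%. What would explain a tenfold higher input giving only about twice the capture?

Capture is a fraction with a ceiling, so starting from 30%, even perfect particles could improve it only 3.3-fold. Each added phage also has fewer free bacteria left to catch. If capture is roughly first order, the useful measure is the negative logarithm of the uncaptured fraction. Allowing for your 5% background, that rises from about 0.31 to 1.15, so the effective capture rate has increased nearly fourfold.

One question is whether the phage-free particles are a fair baseline. Their activated esters hydrolyse back to carboxylates overnight, whereas the test particles also carry protein, which could change their stickiness or aggregation. However, 10^10 T4 particles amount to only a few micrograms on 10 mg of clusters. Nonspecific capture would have to climb from 5% to tens of percent to explain your result, which is unlikely with so little purified material.

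Some phage might also be adsorbed instead of covalently attached, and neither protein depletion nor infrared spectra would reliably distinguish the two. T4 and carboxymethyl dextran are both net negative in PBS, and three washes should remove weakly held phage, so adsorption is unlikely to dominate. More importantly, retained phage can capture bacteria either way. You would need particles prepared without EDC to claim covalent coupling, but that distinction does not change this dose response.

The likeliest explanation is ordinary diminishing returns: more input puts more phage on the particles, while capture bends towards its ceiling. The remaining gap between fourfold and tenfold is unsurprising, because bound phage need not rise in proportion to input, only some will have accessible tail fibres, and mixing and magnetic recovery also limit capture. It need not mean that the particle surface is full, which is unlikely at this loading. Use 10^10 PFU/mL as your working condition, and expect smaller gains from further increases.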